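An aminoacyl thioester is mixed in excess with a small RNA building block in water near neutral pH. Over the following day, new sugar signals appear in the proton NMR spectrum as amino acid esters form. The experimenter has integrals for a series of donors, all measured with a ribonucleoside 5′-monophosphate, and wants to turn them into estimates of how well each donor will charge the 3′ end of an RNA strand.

Taking those conversions as RNA yields would underestimate the donors and could make working ones look inactive. The reason lies in how the ester signals arise.

With donor in excess, a simple description of the esterified fraction f is df/dt = k[donor](1 − f) − hf, where k describes acylation and h describes ester hydrolysis. Early on, f is approximately k[donor]t. A useful model must therefore have about the same k as the RNA terminus.

Here k appears to follow hydroxyl acidity. The relatively acidic 2′,3′-diol reacts, while the primary 5′-hydroxyl hardly does. A singly charged phosphodiester, as found in RNA, leaves reactivity close to that of the nucleoside. A 5′-mono-, di- or triphosphate brings extra charge and lowers it sharply, probably by raising the diol's pKa. That explanation is inferred from reactivity trends, but the choice it supports is clear: use the unphosphorylated, unprotected nucleoside.

To make f measurable, combine 20 mM nucleoside, or 2 mM if poorly soluble, with 200 mM thioester in 0.5–1 M MES at pH 6.5 and room temperature. Leave the donor's amine free, as N-acylation blocks transfer. Follow the reaction for a day or longer.

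Each nucleoside contributes one H1′ proton, so those integrals count molecules:

f = (2′-ester + 3′-ester + bis-ester) / all nucleoside species.

Expect a fifth to a quarter with a simple alanine donor. If the diol is responsible, 2′-deoxy and 2′,3′-dideoxy controls will remain nearly unchanged. Labs do not all report the same behaviour, so verify the phosphate effect with a matched monophosphate sample.

Finally, a strand has internal 2′-hydroxyls that this description omits. Suppress their reaction by annealing labelled RNA to its complement, then retest the hits using cold denaturing gels near pH 5. Blocking the labelled end with a 3′-phosphate should remove nearly all product. Let these RNA measurements settle any close rankings.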